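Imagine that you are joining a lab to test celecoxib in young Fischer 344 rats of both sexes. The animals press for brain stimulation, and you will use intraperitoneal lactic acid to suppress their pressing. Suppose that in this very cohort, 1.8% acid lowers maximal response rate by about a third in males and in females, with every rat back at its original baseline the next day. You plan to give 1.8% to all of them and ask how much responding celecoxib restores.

Should anything about this plan bother you? Let's recall when a shared concentration goes wrong. In young rats of this strain, 1.8% can lower the maximal rate in females while leaving it intact in males. The drug then has nothing to reverse in half your animals. You can get a drop in males with 5.4%, but there is some limited evidence that this flattens females for weeks. That's why people try ascending concentrations in each sex and choose by the behavior.

But results differ between labs, which is why your own animals get the last word. Look at what we supposed about them. Both sexes lose about a third of their rate, so the depression is similar and partial, and they recover fully. That's exactly what a pilot would be looking for. Giving these males stronger acid would add discomfort and make the sexes harder to compare.

So you run the ordinary experiment. First, establish stability, for instance with maximal rate and the frequency for half-maximal responding both within 15% of their means over five sessions. Keep those values as your reference.

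Second, on each test day, record a baseline, give celecoxib or vehicle, and wait the pretreatment interval. Inject 1.8% acid at 1 ml/kg and record both measures again. Counterbalance the treatment order.

Third, include saline sessions with and without celecoxib, so you can see whether the drug changes pressing by itself. For a positive control, give ketoprofen at 3 mg/kg under the skin half an hour before acid. It counters the rate loss in both sexes.

Fourth, as in any repeated test, see that each rat is at its reference level before you inject it again.

Finally, analyze treatment and sex together in one repeated-measures model. Keep 1.8% for every rat, and go ahead as planned.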